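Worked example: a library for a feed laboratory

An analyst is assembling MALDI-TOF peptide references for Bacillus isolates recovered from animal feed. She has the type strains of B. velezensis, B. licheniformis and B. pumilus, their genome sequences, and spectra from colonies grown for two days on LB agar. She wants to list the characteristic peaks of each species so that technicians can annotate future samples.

Build each entry from the measured products of a named strain, and include established lichenysin and pumilacidin producers as controls. Although the B. velezensis type strain makes its major lipopeptides, the other two can lack theirs despite possessing the clusters. Entries predicted from sequence would list unseen peaks, while entries drawn solely from type strains could omit products of feed isolates.

The analyst should add several such isolates, extend growth to tryptic soy and glucose–glutamate media, and collect between about 8 and 72 hours. Her single harvest could miss lichenicidins, which appear on tryptic soy agar at around 12–30 hours.

Pumilacidin must be judged in surface extracts, made with 50% acetonitrile and 0.1% trifluoroacetic acid, because little enters the liquid. Separately measured supernatants favor fengycins and the nonspecific bacillibactin. Every label needs support from blanks, adducts and fragmentation.

When controls and protein fingerprints pass, a product missing throughout is listed as undetected under those conditions. With so few strains characterized, this implies nothing certain about the species, and trace amounts remain possible.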